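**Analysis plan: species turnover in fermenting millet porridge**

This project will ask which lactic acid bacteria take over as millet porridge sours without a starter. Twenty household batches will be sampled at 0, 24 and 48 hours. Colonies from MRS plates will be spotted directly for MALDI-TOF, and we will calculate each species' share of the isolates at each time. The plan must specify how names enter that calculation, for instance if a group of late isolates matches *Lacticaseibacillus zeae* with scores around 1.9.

Isolates called *L. zeae* at 1.700–1.999 will be held as unresolved until DNA testing identifies them. In probiotic supplements, spotted directly on a Microflex LT with the stock Biotyper 3.1.66 library, some *L. rhamnosus* isolates receive exactly this call, without *L. rhamnosus* appearing among the best matches. Whether porridge isolates behave likewise is unsettled, so we will presume neither species. Accepting the printed name could credit the takeover to the wrong organism, while genus-level reporting would hide turnover between relatives. We will use species-specific PCR because 16S sequencing does not distinguish this group dependably.

**DNA preparation.** Each held isolate will be restreaked on MRS and grown without oxygen at 37°C for 72 h. Colonies will be suspended in 0.4 ml TE, to which we will add 0.1 ml TE containing 5 mg lysozyme and 5 μl mutanolysin (2,500 U/ml). Suspensions will be incubated for 1 h at 37°C and pelleted for DNA extraction.

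**First assay.** We will begin with PrI/RhaII, which yields a product from *L. rhamnosus* and none from *L. zeae*. Each 20 μl reaction will contain buffer, 0.5 μM primers, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl DNA, with MgCl₂ and cycling as published for the primers. Every run will include positive and negative controls and be read on a 1.2% agarose gel.

**Assignment.** Positive isolates will be assigned to *L. rhamnosus* and confirmed by a second species-specific PCR. Negative isolates with amplifiable DNA will be tested for *L. casei* and *L. paracasei*. Those negative throughout will remain candidates for true *L. zeae* and be identified by genome comparison with type strains.

**Calculation.** All held isolates will stay in the denominator for their batch and time point. Final shares will be calculated after testing, with each of these isolates counted under the species given by its DNA.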